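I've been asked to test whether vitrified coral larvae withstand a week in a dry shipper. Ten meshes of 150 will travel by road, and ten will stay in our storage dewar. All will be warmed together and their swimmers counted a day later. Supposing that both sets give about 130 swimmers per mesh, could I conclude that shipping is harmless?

I'd be reading equal totals as equal condition. Yet a total is a net figure, and if individuals can be multiplied by breakage as well as removed by death, very different fates can add up alike.

Vitrification can apparently leave coral larvae in pieces that swim and look normal. Whether transport adds to that is unknown to me. If it does, extra pieces could cover extra deaths, and I'd approve a damaging route. Even the dewar's 130 needn't represent 130 original larvae.

So I could claim only similar swimmer yield until I had measured volumes. I'll count only normally shaped, directional swimmers, and photograph about 100 from each set. I also need calibrated photographs of untreated siblings at the same developmental age, taken before the batch outgrows it. If shipped swimmers are smaller than stored ones, I'll suspect added breakage. If either set falls well below untreated volume, its percentage is only an upper bound on survival.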